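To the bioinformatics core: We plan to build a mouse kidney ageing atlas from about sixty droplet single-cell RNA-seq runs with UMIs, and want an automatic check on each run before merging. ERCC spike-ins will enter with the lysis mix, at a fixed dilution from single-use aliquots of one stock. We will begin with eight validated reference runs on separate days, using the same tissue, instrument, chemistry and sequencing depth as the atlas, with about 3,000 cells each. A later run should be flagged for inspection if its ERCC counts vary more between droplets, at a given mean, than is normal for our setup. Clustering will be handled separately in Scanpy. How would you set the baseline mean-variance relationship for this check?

The check is meant to detect runs that are noisier than is normal for this setup, and eight validated runs will match the atlas in tissue, instrument, chemistry and depth. With about 3,000 cells each, they should give good estimates of mean and variance for all but the rarest ERCC species.

The obvious baseline for UMI counts is Poisson, with variance equal to the mean. That describes independent sampling when every droplet receives the same volume and captures molecules equally well. Real droplets and beads differ somewhat, so I expect extra variance among abundant spike-ins even in good runs. A Poisson line marks the ideal floor, and using it as the definition of normal could flag healthy runs. The references allow the actual excess to be measured.

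A trend fitted to endogenous genes would absorb kidney cell diversity and ageing effects, while a trend refitted to each new run would absorb the very fault being sought. Neither suits this purpose. Spike-in preparation worries me less, because one stock and single-use aliquots limit drift, and a small dilution error mostly moves points along the curve. Delivery in the lysis mix also means every droplet should receive spike-ins. Dividing by cellular library size would import biological variation, so the counts should stay raw.

I would therefore fit an empirical baseline to raw ERCC UMI counts in consistently called cell-containing droplets, calculating means and variances within each reference run. The curve would be negative binomial, with variance equal to the mean plus a fitted multiple of its square, and would then be frozen. Each later run would be scored by its average log ratio of observed to expected variance across adequately detected species, and flagged above a one-sided 99 percent prediction limit derived from scoring each reference against the other seven. I am confident in this baseline, though less sure of the exact cutoff from only eight runs.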